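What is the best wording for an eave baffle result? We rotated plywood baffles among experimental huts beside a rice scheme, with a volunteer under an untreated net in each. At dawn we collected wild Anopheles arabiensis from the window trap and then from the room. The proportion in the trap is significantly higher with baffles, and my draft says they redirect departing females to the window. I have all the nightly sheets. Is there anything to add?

Add the actual catches, and let them decide whether that sentence stays. A trap's share can gain around 20 points while its catch stays level or falls, simply because fewer mosquitoes are found in the room. Baffles may obstruct arrival as well as departure, and neither rotation nor a small P value tells these apart.

From your sheets, list the trap count T, room count R and total per hut-night. Estimate a baffled-to-open ratio and confidence interval for each, adjusting for hut, volunteer and date. The ratio for T tells you whether the trap caught more. Dividing the pooled trap ratio by the pooled room ratio gives the share's odds ratio, so you can see which count drove it.

If T rose and the total held or grew, redirection is plausible. If T did not rise and R fell, write, "The share rose because fewer females were found in the room, with no demonstrated increase in capture." Restricted entry is then only a possibility, since you did not measure entry. Other groups' results vary, so check whether your interval still allows a useful gain.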